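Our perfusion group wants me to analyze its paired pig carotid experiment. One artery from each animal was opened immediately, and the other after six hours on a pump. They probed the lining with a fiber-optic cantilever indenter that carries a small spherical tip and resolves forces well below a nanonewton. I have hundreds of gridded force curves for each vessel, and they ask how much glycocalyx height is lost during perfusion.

Reading deflection through a fiber doesn't change the tissue, which is still a mosaic of coated and uncoated sites. The brush model will give me a height even where no coat exists, because it interprets a cell's stiffening under load as a short brush. If pumping merely strips more area, a whole-vessel average will show shrinkage that never happened.

My order of work is therefore as follows.

1. I obtain a deep Hertz modulus and provisional brush length from every curve, including those whose modulus never levels off.
2. I fit their logarithms with a two-Gaussian mixture, restarting many times, and give each curve its likeliest label.
3. I discard the lengths in the short, stiff group and use near-contact fits for those cells' stiffness.
4. Within each pig, I compare the fraction of long, soft sites and, separately, their geometric mean length.

I know of no validation on this instrument. Partly digesting a spare segment with hyaluronidase would test it, since curves should switch to the uncoated group while both centers stay roughly in place.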